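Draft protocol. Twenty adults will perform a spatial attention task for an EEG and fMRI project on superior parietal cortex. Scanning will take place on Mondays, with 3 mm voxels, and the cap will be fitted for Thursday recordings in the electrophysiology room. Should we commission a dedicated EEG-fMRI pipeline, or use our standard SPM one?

Comments. Either route must decide which voxels count as brain, and a fixed cutoff can reject genuine tissue that looks abnormal. During simultaneous recording, EEG equipment, probably the cables, can dim cortex until SPM's default mask discards it. An untested region then appears inactive.

That requires the equipment to be present during imaging. Here it goes on three days later, in another room, so it cannot darken these scans. Use the standard pipeline.

1. Realign, normalise and smooth as usual.
2. Fit first-level models with default masking and no EEG-related intensity correction.
3. Run the group model with your routine quality control, and relate its parietal estimates to Thursday's EEG measures.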